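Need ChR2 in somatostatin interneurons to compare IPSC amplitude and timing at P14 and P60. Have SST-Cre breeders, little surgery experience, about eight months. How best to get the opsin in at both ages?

I'd cross your SST-Cre mice to Ai32, the Cre-dependent ChR2(H134R)-EYFP line. It needs no surgery, expresses by P14 and gives more consistent coverage than injections. The catch is that ChR2 accumulates with age, which can masquerade as a developmental change in amplitude or latency, so build in a calibration.

1. Order homozygous Ai32 mice now. Crossing them to homozygous SST-Cre makes every pup usable. Record from Cre heterozygotes, since the common knock-in reduces somatostatin expression.
2. Set up three or four pairs and split each litter between ages. Allowing for delivery, expect P14 recordings in about two to three months and P60 in four to five. Plan on at least five or six mice per age, from several litters.
3. At each age, record cell-attached from about ten SST cells, using 1 to 2 ms flashes across a range of measured powers. Find settings that reliably give one spike, and note its latency so you can separate opsin delay from synaptic delay.
4. Record IPSC power curves and compare plateau amplitudes, keeping temperature, internal and series resistance limits the same. Add strontium-evoked quantal events or paired recordings if you need to claim that individual synapses change.
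5. Check expression in the first litter. SST-Cre labels a minority of fast-spiking PV cells in cortex, and widespread fluorescence suggests germline recombination.

AAV is better if you need expression confined to one region or the off-target labelling proves troublesome. Inject a Cre-dependent ChR2 virus at P0 to P1 for P14, and around P46 for P60, so both get two weeks of expression. About 50 to 100 nl per site in pups and 200 to 300 nl in adults is a reasonable start, but allow a couple of months for training and approval.

Avoid using Ai32 at one age and virus at the other, because you couldn't separate age from method. Ai32 can give later onsets than virus, probably through lower expression, yet a steady delay adds no sweep-to-sweep jitter. Whether jitter stays low in your SST cells needs checking, so measure it separately from mean latency at each age.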